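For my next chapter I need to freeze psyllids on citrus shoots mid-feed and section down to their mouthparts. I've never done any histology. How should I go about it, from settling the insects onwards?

I'd plunge-freeze the feeding psyllids, freeze-substitute them and cut paraffin sections, because wax gives a beginner the best chance of an unbroken series. Ask a histology facility to help with embedding and cutting, and practise on spare shoots.

Cage five to ten adults overnight on tender, insecticide-free flush. Remove the cage an hour before freezing, and choose insects sitting still and excreting. Photograph their positions, then gently snip off about a centimetre of shoot and immediately immerse it in isopentane chilled with liquid nitrogen. Avoid pouring nitrogen over them, as it knocks them off. Use a fume hood, eye protection and cold gloves, and freeze three or four times as many as you need.

With precooled forceps, transfer each piece to its own vial of 3:1 ethanol and acetic acid on dry ice for three days. Move them to minus 20 °C overnight, then 4 °C for a few hours, then room temperature. Give them three one-hour changes of absolute ethanol, pass them gradually into xylene or a substitute, and infiltrate with several changes of wax at 60 °C over one to two days. Pipette solutions off gently, since the insects detach easily.

Embed each piece to give cross sections of the shoot, and cut at 10 µm. Keep every section near the insect, in order, on charged slides, because stylets curve through several sections. Dry overnight at 40 °C, dewax, and stain with safranin and fast green. Look for a reddish salivary sheath with fine amber stylets inside. Empty sheaths can be earlier probes, so follow the track from the mouthparts.

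If insects jump before freezing, anaesthetise them with carbon dioxide first. Cryosectioning in OCT at about minus 20 °C and 20 to 30 µm is quicker and better for antibody labelling, though sections are easier to lose. Resin is worth the extra work if the cuticle keeps tearing or you need to identify the exact cell at the stylet tip.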